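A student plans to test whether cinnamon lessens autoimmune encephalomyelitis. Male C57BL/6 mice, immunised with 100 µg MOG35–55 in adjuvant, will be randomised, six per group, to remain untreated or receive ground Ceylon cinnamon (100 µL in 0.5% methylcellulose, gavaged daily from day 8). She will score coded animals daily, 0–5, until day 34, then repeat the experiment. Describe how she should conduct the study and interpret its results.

If cinnamon-fed mice have clearly lower scores in both experiments, the natural reading is that cinnamon lessens the disease.

To test this, she should immunise all mice with the same emulsion, give the usual pertussis toxin equally, and mix treatments within cages. She should fix the cinnamon dose in mg/kg, resuspend the powder before each gavage, and have someone else hold the code. Mice need daily weighing, accessible food and water, and predefined humane endpoints, with a rule for scoring those removed early. Signs should appear at roughly days 10–14. Each mouse's cumulative score through day 34 makes a good primary outcome, compared by a rank test, with incidence, onset and peak score as secondary outcomes. The mouse is the replicate, and both experiments should be shown.

Could the carrier or the gavage produce the benefit, since untreated mice receive neither? Each dose contains only 0.5 mg of methylcellulose, an essentially unabsorbed suspending agent, so it is a very unlikely immunosuppressant. Stress is more credible, because corticosterone restrains this disease. However, competent gavage takes seconds and causes a transient response, and it begins here after T-cell priming is well under way. It might delay onset or trim scores, but is unlikely to turn sustained paralysis into mild disease for weeks. Giving the controls the same daily volume of methylcellulose is good practice and removes that margin without extra animals.

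With six mice per group, she can reliably detect only a large effect anyway. A slight delay would be unconvincing, and a nonsignificant result would not exclude modest benefit. A large, sustained reduction that recurs in the repeat would support the straightforward conclusion that oral cinnamon, started on day 8, lessens clinical disease in these mice.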